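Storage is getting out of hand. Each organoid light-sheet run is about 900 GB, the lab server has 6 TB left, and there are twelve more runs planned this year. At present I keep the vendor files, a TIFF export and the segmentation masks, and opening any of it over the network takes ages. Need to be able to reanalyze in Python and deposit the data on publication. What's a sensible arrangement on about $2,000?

I'd buy a four-bay NAS and keep one losslessly compressed working copy of each run as OME-Zarr. Twelve runs add 10.8 TB raw, and the TIFF exports roughly double that, so stop making those.

Three 16 TB drives in RAID 5 give about 32 TB usable. Budget roughly $1,500 including a direct 10-gigabit link to your workstation, subject to current prices. Spend the rest on external drives to hold the vendor files in another building, since RAID isn't a backup. If your institution offers cheap archival storage, use that instead and buy a 2 to 4 TB NVMe drive for the run you're analyzing.

Convert with bioformats2raw if it reads your format, using Blosc with Zstandard, a resolution pyramid and chunks of a few megabytes. Around twofold compression is plausible, but test one run. Store masks as compressed labels alongside. Dask and napari then load only the pieces you need, whereas pulling 900 GB over gigabit Ethernet takes more than two hours.

Delete existing TIFFs once you've verified pixel values, voxel sizes and timestamps in the conversions and checksummed the archived originals.

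The BioImage Archive accepts OME-Zarr and is free, but contact them early about a deposit this large. Record sample and acquisition details with each run now, while you remember them.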